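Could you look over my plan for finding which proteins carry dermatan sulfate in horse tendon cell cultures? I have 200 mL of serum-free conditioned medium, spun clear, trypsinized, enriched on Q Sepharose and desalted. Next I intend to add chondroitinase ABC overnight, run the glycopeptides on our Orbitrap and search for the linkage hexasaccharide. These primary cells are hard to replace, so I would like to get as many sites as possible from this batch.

Add a nuclease step before the chondroitinase. Q Sepharose also collects nucleic acids, even from clear, serum-free medium. They can inhibit the lyase enough that octasaccharides outnumber hexasaccharides the next morning, and your search would overlook those glycopeptides.

1. Reserve a small portion as an untreated control.
2. Put the rest in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2, and give it two hours with benzonase at 37 °C.
3. Inactivate by heating, and wash away the nucleotide fragments on an ultrafilter that retains your glycopeptides.
4. Digest both portions with chondroitinase ABC.
5. Search serine additions of 993.2809 + 379.1115n + 79.9568s Da, with zero to four extra disaccharides (n), variable sulfates (s) and optional sialic acid at 291.0954 Da. Narrow the list once you have verified spectra.
6. Total each remnant size across charge states, adducts and sulfate losses, then compare the portions.

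Expect mostly hexasaccharides after treatment. Support for this effect in tryptic preparations is indirect, so your control will tell you how much it matters for tendon cells.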